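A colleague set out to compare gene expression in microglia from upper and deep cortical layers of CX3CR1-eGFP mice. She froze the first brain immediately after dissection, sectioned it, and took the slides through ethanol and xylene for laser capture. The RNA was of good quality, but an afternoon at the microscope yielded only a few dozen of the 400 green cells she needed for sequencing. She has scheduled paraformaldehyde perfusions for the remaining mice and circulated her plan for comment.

That first brain was frozen without sucrose, so its poor showing does not establish that eGFP needs fixation, which would damage her RNA. She should perfuse the next mouse with 20 ml each of PBS and then 20% sucrose in PBS, and refrigerate the unfixed brain overnight in 30% sucrose in PBS before freezing. This can keep cells visible through both solvents with RNA integrity above 8, although it cannot rescue the first brain. Support comes from just one laboratory, so she should verify fluorescence and RNA on a fully dried slide, and consider fixing only if that fails.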